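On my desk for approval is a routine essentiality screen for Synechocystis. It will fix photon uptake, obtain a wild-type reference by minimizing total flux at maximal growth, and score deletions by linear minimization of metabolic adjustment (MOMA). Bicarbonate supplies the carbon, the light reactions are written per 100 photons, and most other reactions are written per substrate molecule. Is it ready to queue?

Twice, this plan adds together rates counted in batches of different sizes. Counting in bigger batches makes an activity look smaller, and a minimizer then treats it as nearly free.

Here the light reactions get that discount, first in choosing the reference and again in adjusting to a deletion. Written per photon, the same chemistry might give another essential gene list. I can't say which calls would flip, if any.

I'll hold the job, because both flux sums depend on arbitrary reaction scaling. Minimizing metabolite turnover changes removes that dependence from the deletion step. I'll split reversible reactions, sum coefficient times flux over each internal metabolite's producers, and minimize the total absolute difference from wild type. That won't repair the reference, so I'll try several that fit our data equally well. I'll queue the screen once rescaling the light reactions, with bounds and reference converted, leaves growth and distance unchanged.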